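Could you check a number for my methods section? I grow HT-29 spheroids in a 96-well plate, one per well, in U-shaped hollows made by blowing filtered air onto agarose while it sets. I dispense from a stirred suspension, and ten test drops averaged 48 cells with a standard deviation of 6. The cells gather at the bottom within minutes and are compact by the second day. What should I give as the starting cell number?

Give 48 ± 6 cells, and say that this is the mean and standard deviation of ten test dispenses.

The delivered count becomes misleading when wells are cast around a solid mold. Pulling the mold out can tear the agarose, and the rough walls then hold cells mechanically, even though cells cannot adhere to the gel. A tenth to a half of the dose may be caught, much of it for days, while the rest forms a convincing spheroid. With wells like those, you would need to count the stranded cells and subtract them.

Your hollows were shaped by air, so nothing was ever pulled away from the gel. That source of damage is absent, and settling within minutes is what you would expect from smooth walls. You have no reason to apply a correction or change your plates.

You could write: "Spheroids were initiated in air-shaped agarose wells with 48 ± 6 cells delivered per well (mean ± SD, ten test dispenses)." Add your agarose concentration and airflow settings, and carry on as planned.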